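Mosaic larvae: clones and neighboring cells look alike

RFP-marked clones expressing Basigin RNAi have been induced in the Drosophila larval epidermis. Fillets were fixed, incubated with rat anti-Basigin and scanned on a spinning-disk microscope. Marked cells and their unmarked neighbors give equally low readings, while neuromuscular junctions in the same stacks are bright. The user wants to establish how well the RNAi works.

Likely cause: Prior fixation can eliminate specific epidermal staining even in wild-type cells, leaving no signal for RNAi to reduce. Junctions and neurons escape this effect and are therefore misleading controls.

Remedy: Move the primary incubation ahead of fixation. Bathe living fillets in antibody at room temperature for 15 minutes, using 1:100 in plain saline at first. Wash with PBS three times for 3 minutes, then promptly fix in 4% paraformaldehyde for 18 minutes. Carry out blocking and secondary staining with Tween-20, provisionally at 0.3%. Triton X-100 is reported to be unsuitable for this antibody. Replacing it is insufficient by itself, and stripping away muscle is not a demonstrated cure.

Verification: Require visible borders between unmarked epidermal cells before scoring any clone, and optimize the dilution there. Use matching exposures for no-primary and conventionally fixed controls.

Limits: The readout covers surface protein only and has not been validated quantitatively. Because live labeling may cluster protein, cross-check the normal distribution in a Basigin GFP trap line.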